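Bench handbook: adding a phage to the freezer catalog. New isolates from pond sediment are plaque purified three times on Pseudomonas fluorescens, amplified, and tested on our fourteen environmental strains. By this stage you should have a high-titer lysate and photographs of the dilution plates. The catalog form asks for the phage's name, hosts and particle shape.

1. Mark the hosts "lysate only, purity unconfirmed," because triple purification can carry along an unrelated phage.
2. Sequence the tested lysate and review all well-covered de novo contigs, so that a second genome is not overlooked.
3. Measure many intact particles in electron micrographs. Plot sizes first, as averages hide groups.
4. Given two genomes and clearly distinct tails, tentatively assign the longer tape measure gene to the longer tail, since their lengths are roughly proportional.
5. Enter hosts under a phage's name once genome-specific PCR finds it in their plaques but not in uninfected lawn, which shows what replicated.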